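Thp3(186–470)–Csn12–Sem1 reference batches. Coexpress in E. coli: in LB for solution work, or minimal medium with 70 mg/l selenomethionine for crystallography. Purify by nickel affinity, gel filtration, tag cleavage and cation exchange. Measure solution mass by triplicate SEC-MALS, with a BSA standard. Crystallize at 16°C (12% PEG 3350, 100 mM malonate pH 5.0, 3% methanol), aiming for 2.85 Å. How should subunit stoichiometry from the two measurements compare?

Your two batches differ in growth medium and in selenium, so the first question is whether labelling could change the assembly. Selenomethionine is very close to methionine in size and shape. It can affect yield or oxidation sensitivity, but changing stoichiometry would mean disrupting or creating a whole interface, which is unlikely in a complex that survives the same three columns. Each substitution adds only 47 Da, so even twenty would add about 1% to the mass.

The measurements also see different conditions. SEC-MALS examines dilute protein, whereas PEG at pH 5.0 favours packing contacts, and the asymmetric unit could contain several complexes. That would not change the subunit ratio, provided you compare the biological assembly with the solution mass.

Finally, BSA calibration won't cancel a difference in refractive index increment, but for ordinary unglycosylated proteins that is only a few percent. From rough masses of 33 kDa for the Thp3 fragment, 49 kDa for Csn12 and 10 kDa for Sem1, one copy of each gives a little over 90 kDa, easily distinguished from a dimer near 185 kDa. Sem1 contributes only about a tenth, so its presence is better established by the density and a gel or mass spectrum than by MALS alone.

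I would expect the two measurements to agree, most likely on a 1:1:1 heterotrimer. SEC-MALS should give one main peak within roughly 5% of the cleaved sequence mass, and a 2.85 Å map should show one copy of each subunit per complex, although flexible parts of Sem1 may be invisible.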